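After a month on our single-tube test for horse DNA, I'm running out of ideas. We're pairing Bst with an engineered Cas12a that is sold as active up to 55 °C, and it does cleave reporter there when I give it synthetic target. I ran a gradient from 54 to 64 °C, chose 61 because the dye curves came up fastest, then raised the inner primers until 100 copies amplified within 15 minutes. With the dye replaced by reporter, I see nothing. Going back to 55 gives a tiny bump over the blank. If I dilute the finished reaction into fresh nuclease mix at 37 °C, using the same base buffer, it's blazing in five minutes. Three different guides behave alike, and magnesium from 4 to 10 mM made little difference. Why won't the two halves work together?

Most likely your whole gradient was too hot for the nuclease. At 61 °C you are six degrees above its limit, and "active up to 55" may mean it survives there for only minutes. That is enough for synthetic target present from the start, but not for amplicon arriving half an hour later. Dye curves steer you too hot because they only measure amplification. Each activated nuclease cuts many reporters, so slower, cooler LAMP can be enough. Your dilution result clears the amplicon, guides and base buffer.

Competition could contribute too, since Cas12a can cut early amplicons and chew up primers. Bst and the extra inner primers may also suppress reporter cleavage.

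First, return the inner primers to 1.6 µM and run the complete mix from 42 to 54 °C in 2 degree steps, with 1,000 copies and matched blanks. Judge by reporter signal over the blank. The upper 40s are a reasonable bet, though your enzyme and primers may not share a window.

Alongside, test synthetic target with and without primers and Bst. If they suppress the signal, titrate them down, trying a third to half of the primers and 30% less Bst, and raise the reporter to about 1 µM. Also run dye LAMP with and without loaded nuclease. If it delays amplification, try a half and a quarter as much, or a guide with a suboptimal PAM. Repeat the best temperatures with the adjusted mix, rechecking the 100-copy limit and your other meat species, since cooler LAMP may misprime more.

If no temperature works, hold guide-loaded nuclease at 48 and 55 for 0, 10, 20 and 40 minutes, then add target and reporter at 37. Fading activity means heat damage, and I'd then move to AapCas12b at 60 °C, which preserves your LAMP optimisation. It needs its own sgRNA and a TTN PAM, so your present target sites may still serve.

Or, to keep your current enzyme, put the nuclease mix in the cap, with the LAMP under mineral oil and the heated lid off. Amplify for 30 minutes at 61, cool to 37, spin down and read after ten minutes. Start with 10 µL of LAMP and 20 µL in the cap, and check that the drop stays put and cool. The tube stays sealed, and it is the closest thing to the experiment you already know works.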